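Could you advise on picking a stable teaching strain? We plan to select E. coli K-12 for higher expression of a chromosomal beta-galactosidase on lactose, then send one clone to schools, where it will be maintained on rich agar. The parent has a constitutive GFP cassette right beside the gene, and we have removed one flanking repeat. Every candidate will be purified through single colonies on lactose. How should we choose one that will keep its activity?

Most people would worry first about a mixed culture, but your colony purification deals with that. I would be more careful about approving a clone because a warning signal stays off. A warning that depends on an additional condition misses everything that fails the condition. Think of testing injured rats on a rotating rod: an animal able to hold on still scores zero if it declines to try.

GFP will warn you of extra gene copies only when it has been copied too, and lactose gives no reward for that. Removing the repeat leaves rarer kinds of duplication, which can still win against promoter mutations and can end between gene and cassette. Once formed, they expand or collapse at roughly 0.001 to 0.1 per generation. You could send out a normally green clone whose activity fades on rich agar.

Set aside the brighter clones as likely amplifications, but do not assume that the others have one copy. Take DNA directly from lactose cultures and measure the beta-galactosidase gene by qPCR against a distant single-copy locus. Run several parental replicates to establish the single-copy range, and sequence the promoters of clones that fall within it. If a promoter is unchanged, leave that clone unassigned until you have looked further upstream and for changes acting from elsewhere. For the schools, choose a single-copy clone whose promoter mutation reproduces the high activity when reconstructed in the parent.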